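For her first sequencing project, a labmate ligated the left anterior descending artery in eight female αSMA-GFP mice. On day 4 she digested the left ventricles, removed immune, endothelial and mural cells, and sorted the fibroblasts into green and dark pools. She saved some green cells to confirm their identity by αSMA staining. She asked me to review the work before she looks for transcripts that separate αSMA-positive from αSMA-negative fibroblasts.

A cell can contain αSMA protein while its promoter-driven GFP is still undetectable. Four days after infarction, expect this of about four in every five αSMA-positive fibroblasts. Her saved green cells will probably look convincing, since roughly nine tenths should stain, but they cannot show how many myofibroblasts went into the dark pool.

She should stain unsorted day 4 fibroblasts for both proteins, with injured nontransgenic, uninjured and fluorescence-minus-one controls. Let p be the αSMA-positive share, s the share of those cells showing GFP, and v the share of green cells containing αSMA. The dark pool's contamination is p(1 − s) / (1 − ps/v). If half her fibroblasts express αSMA, nearly half that pool could be myofibroblasts.

To keep day 4, she should repeat the sort on fixed, αSMA-stained cells, using RNase inhibitors and excluding green cells from the negatives. She must pilot RNA quality and check both pools for αSMA and Acta2. Alternatively, she could validate day 10, when agreement can top 90% in each direction. These expectations rest on one mouse line, so her own staining should decide.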